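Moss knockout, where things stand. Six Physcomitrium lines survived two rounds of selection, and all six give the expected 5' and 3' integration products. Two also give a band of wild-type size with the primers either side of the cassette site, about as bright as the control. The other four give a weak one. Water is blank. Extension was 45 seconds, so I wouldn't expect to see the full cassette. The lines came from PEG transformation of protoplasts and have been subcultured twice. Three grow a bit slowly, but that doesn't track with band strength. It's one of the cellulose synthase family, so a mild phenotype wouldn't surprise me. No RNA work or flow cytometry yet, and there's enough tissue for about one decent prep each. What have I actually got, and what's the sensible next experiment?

You have six targeted lines, but no confirmed knockout yet. The weak four are your best prospects: I suspect amplification of a CESA paralogue, or else residual wild-type cells. The strong two may be diploids from protoplast fusion, mixtures, or insertions retaining an intact copy.

1. Sequence the wild-type-sized bands first, since that costs no tissue. Paralogue sequence means you need more specific primers.
2. Subculture a scrap of each line before any prep. If the band is your gene, regrow from single protonemal tips and retest, which should resolve mixtures.
3. Once bulked, check ploidy by flow cytometry, then run RT-PCR across the disrupted region and cassette copy-number qPCR.

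Keep two or three haploids lacking intact transcript before interpreting the slow growth. If none qualify, screen more transformants.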